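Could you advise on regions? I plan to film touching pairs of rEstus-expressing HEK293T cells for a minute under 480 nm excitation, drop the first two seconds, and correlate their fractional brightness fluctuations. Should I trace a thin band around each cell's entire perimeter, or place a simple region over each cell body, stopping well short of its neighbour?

Initial photoswitching could correlate any two cells, but your discarded seconds cover that.

A body region does pool surface and interior light, and pooled signals exaggerate one contributor when read as an absolute amount. Chemists risk this when they assign all the fading of an amide infrared band to hydrogen bonding, although in triarylamine amides light-driven oxidation can also deplete it. With rEstus, the trouble is internal sensor that is bright at 400 nm. It makes whole-cell F480/F400 read too depolarized, escapes untransfected controls, and forces absolute measurements onto membrane pixels.

That error enters through the 400 nm denominator, which you never record. The compartments are nearly invisible at 480 nm, and a steady offset would leave a correlation coefficient unchanged anyway. Full perimeter bands, meanwhile, would share light where the cells touch. Use the cell-body regions as you describe them, and correlate the relative F480 traces.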